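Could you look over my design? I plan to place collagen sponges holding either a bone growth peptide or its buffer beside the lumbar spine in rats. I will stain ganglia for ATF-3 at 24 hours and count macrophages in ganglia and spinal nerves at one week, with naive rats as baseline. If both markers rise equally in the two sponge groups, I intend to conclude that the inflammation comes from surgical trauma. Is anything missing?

You need rats given the same operation without a sponge. At this site, buffer-soaked collagen raises one-week macrophage numbers above surgery alone, although early ATF-3 rises similarly either way. Both your groups receive the implant, so neither their agreement nor ATF-3 shows that trauma explains the macrophages.

At day 7, count ED1-positive cells per area, blind, in ganglion and nerve. Buffer sponge minus surgery alone gives the implant's contribution, and peptide sponge minus buffer sponge gives the peptide's. Add about five surgery-only rats to your day 7 cohort.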